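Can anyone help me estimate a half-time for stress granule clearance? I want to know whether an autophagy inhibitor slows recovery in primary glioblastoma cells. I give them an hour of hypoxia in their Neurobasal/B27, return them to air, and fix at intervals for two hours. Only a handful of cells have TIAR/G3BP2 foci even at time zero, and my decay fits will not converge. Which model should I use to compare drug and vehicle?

Move the cells into pyruvate-free medium before hypoxia, because no model can estimate clearance without granules to clear. Neurobasal's roughly 0.23 mM sodium pyruvate can keep them from forming.

An hour beforehand, rinse and add serum-free, high-glucose DMEM with glutamine and no pyruvate, plus drug or vehicle. Treat normoxic controls likewise. Confirm strong induction at time zero, then sample closely through the first 30 minutes, when granules normally disappear, continuing to two hours.

The evidence is limited, so check that restoring 1 mM pyruvate suppresses induction in your vehicle-treated cells.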